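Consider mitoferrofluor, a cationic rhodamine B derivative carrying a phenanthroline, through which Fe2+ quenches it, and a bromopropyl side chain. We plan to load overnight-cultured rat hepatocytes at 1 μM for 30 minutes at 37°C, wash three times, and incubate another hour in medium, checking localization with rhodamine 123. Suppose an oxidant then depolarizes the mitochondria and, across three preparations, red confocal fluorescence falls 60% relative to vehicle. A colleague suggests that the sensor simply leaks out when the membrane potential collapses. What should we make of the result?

Let's draw two mitochondria, one polarized in vehicle and one depolarized by oxidant. Any sensor held only by voltage stays in the first and leaves the second, so that error would not cancel. Our colleague would be right about an ordinary cationic dye such as rhodamine 123.

Now we add the bromopropyl chain. The positive charge concentrates the sensor in the matrix, where this alkyl bromide can react with protein nucleophiles, especially thiols, and anchor it covalently. We allow 30 minutes of loading, three washes and another hour for attachment and loss of free dye, all before the potential collapses. For leakage to explain the result, at least 60% of the signal would still have to come from unattached sensor. A small free fraction is plausible, but a majority is unlikely after that treatment. Rhodamine 123 confirms the initial location, and its later release would not mean that the anchored sensor had left too.

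What else differs between our two mitochondria? The oxidant might damage the fluorophore, or cause swelling that dilutes the signal per pixel. Rhodamines are fairly resistant to typical cellular oxidant treatments, though, and swelling would need to be roughly two and a half fold in volume to explain everything, which we should notice in the images. Meanwhile, oxidants have a ready route to quenching, since they can mobilize iron from lysosomes and iron-sulfur proteins.

We should read the fall as most likely reflecting increased chelatable Fe2+ in the mitochondria, with leakage a minor contributor at most. It doesn't translate into a 60% rise in iron, because that requires calibration. To show our colleague directly, we can apply an uncoupler alone, which should release rhodamine 123 while largely sparing the red signal, and pretreat with a permeant iron chelator, which should blunt the oxidant-induced fall.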